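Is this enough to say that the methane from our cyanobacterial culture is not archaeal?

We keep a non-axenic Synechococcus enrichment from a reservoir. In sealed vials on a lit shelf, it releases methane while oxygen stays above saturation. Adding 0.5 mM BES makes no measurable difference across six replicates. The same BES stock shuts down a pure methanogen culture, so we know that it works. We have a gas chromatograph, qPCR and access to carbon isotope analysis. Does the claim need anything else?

Your vials are lit, oxygenated and full of phototrophs, whereas your positive control contains only methanogens. In lake water under conditions like yours, BES can boost methane production many-fold. Your stock test cannot reveal that effect.

What you measured is control rate − BES rate = eM − S, where e is the fraction inhibited, M is methanogenesis and S is stimulated net production. A working inhibitor could remove substantial methanogenesis while S replaces it. Your result therefore sets no upper limit on M.

I would proceed in this order.

1. Look for the methanogens themselves. Quantify their mcrA and 16S rRNA genes and transcripts at both ends of the incubation, above all in untreated vials. Nondetection with good detection limits would support your claim. Expression with a fall under BES would support some archaeal input without quantifying it.

2. Cross BES with light and darkness, and test sterile filtrate with and without BES for abiotic methane. Include vials at about 500 µmol photons per square metre per second. Parallel increases with BES and bright light hint at phototrophs, though light also inhibits methane oxidizers.

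3. Harvest triplicates at several times on day one, checking oxygen. Test slopes in both directions, and use piecewise regression if you continue longer.

4. Compare phnJ (methylphosphonate cleavage), pmoA (methane oxidation), and the pigment synthesis reductases DPOR and COR, all as transcripts relative to recA. A rise in the last two under BES warns that other organisms are responding.

5. Calculate each treatment's isotope signature from concentrations C as δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial), provided oxidation is negligible. Even values below −55‰ can come from BES stimulation.

The link to photosynthesis is only correlative, and cancellation is inferred, so let these controls show what applies to your culture. Repeat on different dates without assuming a constant S. Meanwhile, claim only that BES caused no detectable net change.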